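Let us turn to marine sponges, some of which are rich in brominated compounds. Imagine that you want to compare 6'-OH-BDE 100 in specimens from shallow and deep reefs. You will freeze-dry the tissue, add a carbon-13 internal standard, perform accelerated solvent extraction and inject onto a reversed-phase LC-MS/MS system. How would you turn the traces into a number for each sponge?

Most of you would integrate the expected peak and ignore its neighbors. In sediment, that throws away relevant signal, because this compound and its label each give a second peak a little earlier. Our knowledge comes from one laboratory's sediment method, so for sponge tissue you have to look.

Read the labeled trace first, in every injection. It shows you where the parent and any earlier partner fall. That matters in a sponge, where an unrelated isomer could occupy the early position, so an early native peak by itself earns only a tentative detection.

Now spike low-background tissue with known native compound and label before extraction, keeping an unspiked portion for subtraction. Calculate native over label twice, once from parents alone and once after adding both peaks within each channel. Give each version its own matching calibration. Recovery is the increase you measure divided by what you added.

Should sponge resemble sediment, you will see the pair and recover only about half, even with summing. Use the version nearer 100% for both reefs, and print its recovery beside your results.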